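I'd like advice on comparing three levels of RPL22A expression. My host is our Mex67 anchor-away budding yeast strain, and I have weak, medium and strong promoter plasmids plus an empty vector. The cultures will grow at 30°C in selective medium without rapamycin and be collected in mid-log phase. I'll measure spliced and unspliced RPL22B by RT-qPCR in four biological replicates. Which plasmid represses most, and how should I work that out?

Use the ordinary comparison with empty vector. Anchor-away stops export only after rapamycin is added, so your cells will be exporting mRNA throughout.

The case that needs more care is an active export block. In mex67-5 cells at 37°C, spliced RPL22B can fall so low without any added repressor that further repression is invisible, and removing Rrp6 brings it back into view. Findings differ from lab to lab, so people imposing a block should check how much target their control retains. Your design imposes none and needs no extra mutant.

Collect all four groups at a similar density. Use an exon-junction assay for spliced RNA and an intron assay for the precursor, with controls lacking reverse transcriptase. Normalise each to a stable reference such as SCR1.

Within each replicate, divide the spliced value for each plasmid by the empty-vector value and subtract the result from one. Report the mean and spread of that repression for each promoter, and choose the plasmid with the largest reproducible value.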